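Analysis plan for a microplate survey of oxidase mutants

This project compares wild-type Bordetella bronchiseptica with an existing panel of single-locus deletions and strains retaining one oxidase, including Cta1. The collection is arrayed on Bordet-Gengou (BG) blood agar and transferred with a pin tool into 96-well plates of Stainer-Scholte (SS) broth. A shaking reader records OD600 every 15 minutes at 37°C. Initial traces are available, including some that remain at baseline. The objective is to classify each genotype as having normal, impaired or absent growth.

No genotype will be classified as unable to grow until it has been retested from SS agar. Pinning imposes the same simultaneous change of nutrients and format as inoculating a flask from BG. The Cta1-only strain fails after that transfer, although it grows approximately like wild type when it comes from SS agar. Additional wells pinned from BG would simply share the bias.

Preparation. Strains with flat or poor traces will be revived on BG at 37°C, allowing 72 hours for slow mutants and starting wild type a day later. After hemolysis is checked, typical colonies will be restreaked once on SS with about 1.5% agar and the broth's supplement. Plates will be inspected daily, with two to three days provisionally allowed. Fresh BG plates will be timed to be ready alongside them.

Source comparison. At least three independent suspensions per strain from each agar will be inoculated at equal density. Every microplate will carry blanks and wild type from both sources.

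Decision rule. Growth from SS agar alone will be recorded as dependence on culture history. Failure from both sources, with healthy controls, will be recorded as a probable defect in SS broth. Recovered cultures will be sequenced against their parents before any suppressor is invoked.

Rate estimation. For the final classification, all strains will pass through SS agar. Three single-colony broth starters each will be diluted to a cuvette-equivalent OD600 of 0.1. Exponential slopes of log-transformed, blank-corrected readings will be compared with wild type, with confidence intervals. Parallel wells will provide viable counts on SS agar, since turbidity conceals late cell death.

Limits. Support for the extra passage is qualitative and confined to one background, and the cause is unknown. The problem has not been reported for wild type, single-locus deletions, or Cyd1-only and Cyo1-only strains. The source comparison will establish whether it affects any other panel member.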